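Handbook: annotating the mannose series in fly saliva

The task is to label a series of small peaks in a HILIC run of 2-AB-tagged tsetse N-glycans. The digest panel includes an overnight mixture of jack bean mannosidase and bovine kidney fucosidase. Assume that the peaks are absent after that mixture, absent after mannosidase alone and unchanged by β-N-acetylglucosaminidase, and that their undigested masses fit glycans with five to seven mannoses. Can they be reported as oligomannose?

Yes. The mixed digest can mislead when a minor peak partly survives mannosidase and is lost only with the fucosidase present, since fucose-free glycans ending in GlcNAc can behave that way. These peaks are already cleared by mannosidase alone, so follow the normal procedure.

1. Cite the mannosidase-only trace as the main evidence. That tube contains no fucosidase, so nothing in the fucosidase preparation can account for the loss.
2. Note the resistance to glucosaminidase. It agrees with the absence of a terminal GlcNAc that would shield an arm from mannosidase.
3. Name each peak from its undigested mass. The digests establish the class, while the mass gives the number of mannoses.
4. File the mixed digest as consistent with the assignment. It contains mannosidase, so the peaks should be missing from it, and no follow-up is required.
5. Take the areas from the untreated profile, where the series is intact, and report the peaks as oligomannose.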